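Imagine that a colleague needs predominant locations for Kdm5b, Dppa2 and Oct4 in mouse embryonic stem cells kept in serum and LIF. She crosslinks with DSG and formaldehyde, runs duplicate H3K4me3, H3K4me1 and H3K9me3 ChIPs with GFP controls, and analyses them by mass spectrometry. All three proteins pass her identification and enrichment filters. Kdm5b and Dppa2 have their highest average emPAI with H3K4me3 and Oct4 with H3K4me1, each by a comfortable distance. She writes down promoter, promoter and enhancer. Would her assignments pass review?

Yes, they would. Choosing the top-scoring mark goes wrong in these cells for the Polycomb complex PRC2, whose subunits bind promoters yet come out slightly ahead with H3K4me1. A reviewer would therefore pause over an enhancer call for Suz12 or Ezh2. A near tie between the two H3K4 marks would also deserve attention, whichever protein showed it.

Her three proteins raise neither concern. None is a PRC2 subunit, and each has a clear winning mark. Kdm5b, Dppa2 and Oct4 are also among the proteins for which this way of calling locations agrees with ChIP-seq. Kdm5b is a repressor and Dppa2 binds weak promoters, so both might bring Polycomb to mind, but the ordinary rule places them correctly.

The rest of her procedure is sound, with replicates averaged and background filtered out before the marks are compared. She needs no further experiment or analysis. She should report Kdm5b and Dppa2 as predominantly at promoters, and Oct4 as predominantly at enhancers.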